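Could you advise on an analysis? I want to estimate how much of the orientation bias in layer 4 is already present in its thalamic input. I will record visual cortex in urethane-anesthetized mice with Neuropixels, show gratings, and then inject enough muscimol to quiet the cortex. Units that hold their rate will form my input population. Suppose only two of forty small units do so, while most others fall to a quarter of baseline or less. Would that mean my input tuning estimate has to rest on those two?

No, that filter could discard most of your input. In this preparation, heavy cortical muscimol lowers average thalamocortical axon firing by about 80% while nearly silencing local neurons. Labs differ on this, so measure the drop in your own animals.

Select units with a slow second waveform peak spread across many channels that keep firing beside nearly silent neighbors. These are putative axons. With the cortex still suppressed, silence the dorsal lateral geniculate and look for near-total loss of their remaining spikes. Estimate input tuning from the confirmed units' pre-drug responses.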